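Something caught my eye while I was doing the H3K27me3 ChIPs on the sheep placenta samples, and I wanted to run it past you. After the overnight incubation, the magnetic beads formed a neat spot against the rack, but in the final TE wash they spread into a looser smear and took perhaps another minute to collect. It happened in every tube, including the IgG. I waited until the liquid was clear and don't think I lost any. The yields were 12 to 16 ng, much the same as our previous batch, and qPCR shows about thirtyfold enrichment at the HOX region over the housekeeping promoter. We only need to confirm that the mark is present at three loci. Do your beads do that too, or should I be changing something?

That's normal behaviour for magnetic beads in TE, and you don't need to change anything. The earlier buffers contain detergent and salt, which help the beads slide into a compact spot. In plain TE they tend to cling to the plastic, spread out and collect more slowly. Seeing it in every tube, including the IgG, fits a buffer effect.

Waiting until the liquid cleared was the right thing to do. Your yields match the previous batch, and thirtyfold enrichment at HOX over a housekeeping promoter is a convincing H3K27me3 result, so there's no sign that you lost anything that matters.

Next time, allow the extra minute and pipette slowly from the side opposite the beads, leaving the tubes on the rack. A brief spin and a return to the magnet lets you remove the last drops with a fine tip. If the smear becomes a nuisance, low-binding tubes or about 0.01% Tween 20 in the TE usually help.

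Go ahead and test your three loci with these samples, reporting percent input alongside the IgG and the housekeeping promoter.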